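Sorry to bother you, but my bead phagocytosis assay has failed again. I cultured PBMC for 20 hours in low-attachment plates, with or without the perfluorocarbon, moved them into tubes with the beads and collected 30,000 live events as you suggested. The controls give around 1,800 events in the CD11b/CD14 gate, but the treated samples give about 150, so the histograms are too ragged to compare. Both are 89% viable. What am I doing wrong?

Probably nothing in the bead step. My 30,000 events was too few, because overnight perfluorocarbon can shrink that gate roughly tenfold without changing overall viability. The cause is uncertain, so check:

1. Reopen your files without the scatter gate, checking the axis limit too. Loaded monocytes can have very high side scatter or dimmer CD14. If so, widen the gates, lower the side scatter voltage and add CD33 and HLA-DR.
2. Inspect the harvested wells, since even low-attachment plates can retain cells. Try recovering them with cold PBS and 2 mM EDTA, then wash into warm medium before adding beads.
3. Count monocytes before the bead step. If they are truly gone, suspect toxicity and try a quarter of the dose or 4 hours of labeling.

Next time, stop on 2,000 monocytes. At your 0.5%, that takes 400,000 live events, so start with at least a million cells per tube. Report recovery too, because survivors may be unrepresentative.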